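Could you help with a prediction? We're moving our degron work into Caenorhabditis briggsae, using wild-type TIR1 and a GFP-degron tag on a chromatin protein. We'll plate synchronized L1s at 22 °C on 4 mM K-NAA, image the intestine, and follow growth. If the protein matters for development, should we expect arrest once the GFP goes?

Your prediction runs from a local readout to the fate of a whole animal, under just one trigger. Triggers can match on a readout and differ in outcome, so an uneventful result with one can mislead.

In C. elegans, K-NAA can clear GFP promptly without arresting larvae that IAA does arrest. The cause is unknown, and I can only suspect that C. briggsae behaves similarly. You may see arrest, but you might also get dark, growing worms and wrongly dismiss a necessary protein.

Imaging won't pick the more effective auxin, so try each separately. Use 4 mM IAA against matched ethanol, and 4 mM K-NAA against plain medium. Include the TIR1-only parent throughout, to learn whether your species tolerates those doses. Follow at least 100 larvae per condition to day four. Believe repeatable arrest on either auxin if the controls are healthy, and accept a negative only with depletion and normal development on both.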